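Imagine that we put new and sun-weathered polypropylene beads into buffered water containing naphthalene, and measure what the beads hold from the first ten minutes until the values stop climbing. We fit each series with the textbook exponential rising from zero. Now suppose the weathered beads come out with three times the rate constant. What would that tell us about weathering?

Curves like these can contain two stages, a quick initial rise and a long, slow approach to equilibrium. Make one exponential from zero cover both, and its constant is a blend, often twice the fitted slow-stage value and sometimes ten times. The two kinds of bead need not be affected equally, so our threefold difference could shrink or even reverse.

To find out, we refit twice. First we throw out the (0,0) point and also free the intercept q0, using q = qe − (qe − q0)exp(−kt), where qe is the plateau. That only partly cures the problem, and a small q0 doesn't clear us. So we also fit dq/dt = r0·exp(−t/τ) + k(qe − q)[1 − exp(−t/τ)], integrated from zero uptake. Read r0 as the opening rate and τ as the time over which that opening behaviour fades.

Look at the early and late residuals, and try several starting values. If k drops substantially, present the fast and slow stages separately. We conclude that weathering raises the rate constant only if the weathered beads stay ahead both times.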